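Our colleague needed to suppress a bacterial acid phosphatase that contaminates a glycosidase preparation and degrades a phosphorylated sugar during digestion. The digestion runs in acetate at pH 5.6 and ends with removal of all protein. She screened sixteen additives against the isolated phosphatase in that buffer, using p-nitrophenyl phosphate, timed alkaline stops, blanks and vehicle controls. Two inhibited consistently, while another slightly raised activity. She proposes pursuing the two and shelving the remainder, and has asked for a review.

The screening buffer is the digestion buffer, and the phosphatase is removed before the sugar goes anywhere else. The enzyme therefore needs inhibiting only at pH 5.6, which makes her screen appropriate.

An acidic screen can lose useful compounds when the aim is to find inhibitors generally, or to use them at a different pH. A ligand may stimulate an acid phosphatase near its optimum and inhibit it at pH 8. That reversal rests on one enzyme and ligand, though it justifies testing both conditions in an open search. Here, inhibition at pH 8 would save none of her sugar, so she can proceed with the usual steps.

1. Confirm that product accumulates linearly over the sampling period, so that the readings represent rates.
2. Keep stopping timed samples uniformly, for example by adding 60 µL to 100 µL of 3 M NaOH, and read them at 405 nm. The alkali ends the reaction and develops the nitrophenol colour.
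3. Subtract each additive's enzyme-free blank and divide its rate by the vehicle rate. Keep reductions that repeat and exceed control scatter.
4. Vary substrate and inhibitor concentrations for both hits at pH 5.6. Compare the competitive model, v = Vmax·S/[Km(1 + I/Ki) + S], with alternatives, where S and I are the substrate and inhibitor concentrations. This matters because abundant sugar could outcompete a competitive inhibitor.
5. Try each hit in the real digestion beside an additive-free control. Measure survival of the phosphorylated sugar, since the screening substrate is artificial, and check that the glycosidase still works.

The additive that raised activity may interact with the phosphatase, but it offers no protection under her working conditions. She can shelve it with the inactive compounds, recording them as not inhibitory at pH 5.6 at the concentration tested. Her proposal should go ahead.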